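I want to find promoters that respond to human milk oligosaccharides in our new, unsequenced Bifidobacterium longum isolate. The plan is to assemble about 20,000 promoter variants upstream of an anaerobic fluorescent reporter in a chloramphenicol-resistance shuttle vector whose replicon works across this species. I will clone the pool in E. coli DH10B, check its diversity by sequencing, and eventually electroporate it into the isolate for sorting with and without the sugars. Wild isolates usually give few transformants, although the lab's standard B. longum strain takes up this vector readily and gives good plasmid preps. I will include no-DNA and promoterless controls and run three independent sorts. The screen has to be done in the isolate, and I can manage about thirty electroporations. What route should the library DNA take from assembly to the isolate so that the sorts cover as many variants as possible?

Thirty electroporations have to give you about 60,000 independent transformants to see 95% of an evenly represented library. That is 2,000 per cuvette, and you will want several times more for good sorts. The likeliest obstacle in a wild isolate is restriction, although its cell wall could also limit uptake. The replicon worries me little, since it works across the species.

Restriction would also change which promoters you test. A site in the backbone penalizes every plasmid, but a site in an insert penalizes only that variant, so the colonies you recover could be depleted of whole sequence families. Your DH10B sequencing comes before that loss, and three sorts from the same transformants would all share it. Neither the no-DNA nor the promoterless control would reveal it.

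I can see the appeal of passing the pool through our standard strain, given its good preps. But that gives the DNA that strain's methylation, and restriction systems differ widely within B. longum. Its easy transformation may simply mean that it has few such systems. You would risk losing variants in an extra transformation and outgrowth with no assurance of protection. Recovering plasmid from a few transformants of the isolate would give the right methylation, but only on the variants that had already got through, so that cannot restore the library either.

What you need is the isolate's methylation on the whole pool before it meets the isolate's nucleases. So sequence the isolate first, with long reads that report methylation, and identify its motifs and methyltransferases. Express the relevant enzymes from a compatible plasmid in DH10B, which tolerates foreign methylation well. Use a dam and dcm deficient equivalent if the genome suggests the isolate attacks those marks. Assemble and clone the pool as planned, transfer it into that host at large excess, and electroporate the resulting prep directly into the isolate. I am fairly confident this is the best route, though I can't predict the yield.

Spend about four electroporations comparing protected and unprotected vector before committing the pool, so you know what library size the rest can support. Then sequence the pooled isolate transformants before sorting, because that is the library you will actually be screening.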